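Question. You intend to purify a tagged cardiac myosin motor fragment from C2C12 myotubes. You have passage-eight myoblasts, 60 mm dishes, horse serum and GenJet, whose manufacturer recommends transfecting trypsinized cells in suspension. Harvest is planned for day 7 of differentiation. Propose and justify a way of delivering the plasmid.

Model answer. Whatever is done during delivery comes shortly before the cells must function normally. Even routine manipulation can injure cells, making them seem less capable than they are. Yeast lacking the protective sugar trehalose die during saline dilution, probably from osmotic shock, so colony counts understate their survival.

Here the risky manipulation is detachment into concentrated polymer, which may stress cells that need close contact to fuse. Whatever the mechanism, it gives few myotubes and little protein, making a sound construct look useless. Transfecting mature myotubes also fails.

I would therefore transfect attached myoblasts, seeding 600,000 per dish and growing them to about 95% confluence. I would incubate 5 µg plasmid with 20 µL GenJet in 500 µL serum-free DMEM for 15 minutes, then drip this onto cells barely covered by another 500 µL. After 20 minutes at 37°C, I would add 5 mL growth medium, and 3.5 hours later rinse and switch to differentiation medium containing 2% horse serum and 1 µM insulin.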